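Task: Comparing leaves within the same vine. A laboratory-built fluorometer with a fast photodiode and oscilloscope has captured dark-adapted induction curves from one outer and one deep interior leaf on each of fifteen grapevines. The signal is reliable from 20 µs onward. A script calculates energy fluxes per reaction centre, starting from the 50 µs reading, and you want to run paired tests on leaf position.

Interior leaves developed in shade, so their photosystem II connectivity may differ. Standard fluxes ignore connectivity, and pairing cannot remove this bias, which can fabricate or invert a position effect.

Fix: Rescale each curve from zero at 50 µs to one at its maximum. Read V100 and V300 at 100 and 300 µs, and VJ at 2 ms. Add these lines to the script:

- W = V100/VJ
- WE = 1 − (1 − V300/VJ)^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]
- adjusted flux = flux × (1 + C)

Apply them leaf by leaf, then present paired tests before and after adjustment. Where these disagree, say that the conclusion rests on the connectivity model.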